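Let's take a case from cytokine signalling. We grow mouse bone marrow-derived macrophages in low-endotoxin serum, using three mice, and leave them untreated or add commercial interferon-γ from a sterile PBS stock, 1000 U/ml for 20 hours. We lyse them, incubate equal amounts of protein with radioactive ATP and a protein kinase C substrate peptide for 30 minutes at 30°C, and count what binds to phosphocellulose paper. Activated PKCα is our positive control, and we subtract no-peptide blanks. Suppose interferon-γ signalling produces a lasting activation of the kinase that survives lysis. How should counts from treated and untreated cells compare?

I start with what the paper retains: the basic peptide binds, while free ATP washes away. Subtracting each lysate's no-peptide blank removes labelled endogenous proteins, so net counts reflect peptide phosphorylation, and activation that survives lysis should increase them.

Could something else in the interferon-γ stock activate the kinase? Endotoxin is my obvious candidate with macrophages, but 1000 U/ml is roughly 100 ng/ml of cytokine. At typical commercial purity, that brings roughly 0.01 ng/ml of endotoxin or less, which I doubt would rival a strong cytokine dose. The serum is low in endotoxin and shared by both groups, and a little PBS is inert. Nothing here suggests an artefact that would erase or reverse the assumed signalling effect.

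I also wonder whether 30 minutes could exhaust a substrate. Some curvature would narrow the difference, but hiding it would require even the untreated lysate to approach a plateau, which I have no particular reason to expect.

I therefore expect higher blank-subtracted counts from treated cells than from the same mouse's untreated cells, per equal amount of protein. Untreated lysates should show basal activity, and activated PKCα should give a clear positive signal. I can't predict the fold increase from these details.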